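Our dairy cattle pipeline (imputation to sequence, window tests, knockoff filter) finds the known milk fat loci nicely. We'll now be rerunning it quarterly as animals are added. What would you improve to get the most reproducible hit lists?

The pipeline sounds healthy, so I'd concentrate on knockoff randomness, probably your largest avoidable source of turnover.

1. Use five to ten knockoffs with a multiple knockoff filter, and record the seeds. If lists still vary, average e-values across independent runs, accepting some loss of power.

2. Freeze the assembly, imputation panel, software, variant list and window boundaries. Update annually, running both versions side by side. Keep well imputed variants, say R² above 0.8, checking each chip separately.

3. Account for family structure with a genomic relationship matrix and breed covariates. Check that the knockoffs preserve cattle's long range linkage and sire families, using simulated traits on your own genotypes.

4. Keep phenotypes consistent, using yield deviations or deregressed proofs weighted by reliability.

5. Condition on DGAT1 and other major loci in a second scan. Their many easy hits loosen the threshold, letting weaker false ones through.

6. Compare loci rather than individual windows, since peaks shift among linked neighbours. Report q-values and selection frequencies.

Before the next update, rerun the current data with ten seeds. That gives you the turnover expected from chance alone, against which to judge quarterly changes. Successive releases share most of their animals, so persistence isn't replication: test the previous hits in just the new animals before pooling.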